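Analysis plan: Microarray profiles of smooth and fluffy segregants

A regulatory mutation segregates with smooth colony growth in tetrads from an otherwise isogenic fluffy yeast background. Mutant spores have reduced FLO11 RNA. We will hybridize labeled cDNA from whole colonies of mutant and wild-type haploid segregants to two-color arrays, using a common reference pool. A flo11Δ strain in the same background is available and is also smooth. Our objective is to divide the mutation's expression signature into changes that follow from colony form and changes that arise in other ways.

A quick intersection of the mutant and flo11Δ gene lists could assign far too much to colony form. Deleting FLO11 provokes a broad response that reaches its own regulators, and a mutation that represses FLO11 may reproduce it. Smoothness alone may alter only a handful of transcripts. Our estimate will therefore rest on a smooth strain that preserves FLO11 expression.

1. We will construct cis3Δ in the wild-type background and use two independent isolates of both cis3Δ and flo11Δ. If cis3Δ remains fluffy, we will delete other structural genes.
2. All strains will be grown together, photographed and harvested at the same age, with genotypes balanced across array batches.
3. We will subtract the wild-type log2 ratio to the reference pool from each strain's ratio. Should a segregant prove disomic, that chromosome will be excluded from normalization and its log2 fold changes reduced by one.
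4. The morphology control must retain most of its FLO11 RNA, which we will confirm by qPCR. This check is essential because cis3Δ has support from only one background and growth condition.
5. Among equally smooth mutants, the one with the smallest response will supply the estimate, since a true consequence of smoothness should occur in all of them.
6. We will plot each deletion against the regulatory mutant and compare effect sizes among the strongest responders. Overall correlations can look alike even when these magnitudes differ greatly.
7. Changes of comparable size in all smooth strains will be labeled candidate morphology effects. Those shared with flo11Δ but missing from the quiet control will be labeled consistent with reduced Flo11. Those confined to the regulatory mutant will be assigned to its other effects.

The report will note that even the quietest control may have side effects, that colony edges may not match, and that whole-colony RNA can conceal local responses. Flo11 signaling remains an inference. As a follow-up, we will restore FLO11 expression in the mutant and ask whether the shared changes reverse.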